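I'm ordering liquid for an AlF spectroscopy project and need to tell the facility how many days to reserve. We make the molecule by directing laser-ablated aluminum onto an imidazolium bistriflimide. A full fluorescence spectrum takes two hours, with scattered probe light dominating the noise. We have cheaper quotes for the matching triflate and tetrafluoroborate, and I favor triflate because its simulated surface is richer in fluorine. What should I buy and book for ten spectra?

Provisionally choose tetrafluoroborate and three or four working days. Cost the project from each anion's measured AlF output, because surface fluorine ranks these two backward. Relative to your present liquid, use r = 0.9–1.3 for tetrafluoroborate and 0.07–0.10 for triflate.

With background dominating, ten spectra require 20/r² hours. That is about 12–25 hours with tetrafluoroborate, but 2,000–4,000 with triflate, which would erase any saving.

The ratios are not established beyond one setup. Buy a small bottle and run it alternately with your current liquid at equal fluence before committing.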